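After 24 hours in 30 mM KCl, ramp rheobase (the smallest current ramp that triggers a spike) rises in cultured small mouse and small to medium human dorsal root ganglion neurons, compared with neurons in normal medium. Step rheobase mostly shows no clear change, but treated cells fire fewer spikes to strong steps. In mouse, the share firing to ramps falls from about four in five to half, although all still fire to steps. If you use only steps and stop at the first spike, you can miss this loss of excitability.

Sodium current falls in treated mouse neurons, more during voltage ramps than steps. This fall is the likely cause of the reduced firing, although greater leak or potassium conductance could contribute. The following protocol works either way.

1. Run both 1 s ramps and 1 s steps from −60 mV in every treated and control cell. Use 10 pA increments up to 1 nA for mouse, or 100 pA increments up to 10 nA for human.
2. Count spikes at one, two, three and four times each cell's step rheobase. Treated cells fire less than controls at three and four times rheobase in mouse, and at four times in human. Cells with different rheobases will receive different absolute currents.
3. Count ramp failures as results. Confirm that these cells still spike to steps, and report their fraction. In human neurons, this fraction alone does not clearly separate the groups.
4. Compare ramp rheobase with failures assigned the ceiling of 1 nA for mouse or 10 nA for human, remembering that the size of the rise depends on that ceiling. Then repeat among responders only. Without the failures, the rise remains clear in mouse but is borderline in human.

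This pattern applies to room-temperature recordings soon after washout. A day in normal medium reverses the rise in mouse and partly reverses it in human. In TRPV1-lineage mouse nociceptors, both ramp and step rheobase rise after KCl, whereas a day of 1 Hz optogenetic stimulation changes neither in these cells. For other treatments, larger neurons or body temperature, the advantage of ramps is unproven.

Run the full protocol by default. Before shortening it, pilot it on treated and control cells from the same preparations. If step rheobase separates the groups, steps suffice for detection. If it does not, keep both ramps and strong steps.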